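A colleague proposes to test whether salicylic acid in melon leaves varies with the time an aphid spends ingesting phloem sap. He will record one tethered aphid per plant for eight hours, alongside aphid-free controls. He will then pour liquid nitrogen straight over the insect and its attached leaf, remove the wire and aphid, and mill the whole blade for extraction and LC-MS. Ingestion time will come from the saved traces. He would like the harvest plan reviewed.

A quick review might demand an inverted leaf and two or three times as many plants, and it would be wrong on both counts. Those precautions apply when a tethered aphid's feeding site on melon must be found under the microscope. Stylets are reported to stay in more often when nitrogen is poured on the far face, and even then in only half of attempts or somewhat fewer.

This blade, however, goes into a mill. The feeding record is already saved, and the extract is equally useful whether the stylets stay or go. Every properly frozen leaf counts, so the ordinary routine is appropriate.

1. Use leaves of similar age, mount the controls in the same way, and harvest at a consistent hour, so that handling and time of day do not differ between groups.
2. End the recording and save the trace under the plant's identifier.
3. Pour enough nitrogen over the aphid's side to freeze the entire blade quickly. Give the controls the same treatment.
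4. Cut the blade free, and use chilled forceps to remove the wire and the aphid if they are still present.
5. Put the blade in a precooled, labelled tube, let any liquid nitrogen evaporate before capping, and store it at −80 °C.
6. Mill it frozen, mix the powder, and weigh a portion without letting it thaw.
7. Add an isotope-labelled internal standard, extract in cold solvent, and run the samples in random order with blanks and calibration standards.
8. Express salicylic acid per gram of fresh tissue, and relate it to total ingestion time, with one value per plant.

He should choose the number of plants from the expected biological variation and his normal allowance for failed recordings. The harvest is approved as written, with the nitrogen poured directly over the aphid.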